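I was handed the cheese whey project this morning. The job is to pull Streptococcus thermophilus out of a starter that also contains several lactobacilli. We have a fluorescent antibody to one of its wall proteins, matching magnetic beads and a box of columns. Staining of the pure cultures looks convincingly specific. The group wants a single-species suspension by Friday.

Specificity won't stop lactobacilli from clinging to my cocci, and rinsing the column won't dislodge them. I'll bind antibody and beads first, wash out the serum so it can't inhibit digestion, then give the cells 15 minutes in 0.25% trypsin-EDTA at 37 °C before loading. That can free the neighbours while leaving fluorescence and magnetic capture intact. It's unproven for this antigen, so I'll keep an untreated half for comparison and cut the time if recovery suffers. I'll also plate and sequence, since mixed clumps read as positive.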